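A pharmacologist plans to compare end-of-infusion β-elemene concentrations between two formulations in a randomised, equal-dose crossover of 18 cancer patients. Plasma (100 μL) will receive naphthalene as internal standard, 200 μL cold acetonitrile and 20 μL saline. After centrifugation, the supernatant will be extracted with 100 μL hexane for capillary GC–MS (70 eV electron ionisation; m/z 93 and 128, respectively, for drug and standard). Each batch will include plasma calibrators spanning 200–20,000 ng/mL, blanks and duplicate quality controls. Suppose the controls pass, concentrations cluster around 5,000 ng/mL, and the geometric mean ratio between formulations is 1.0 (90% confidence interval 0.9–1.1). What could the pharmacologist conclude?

Your readout is the m/z 93 signal at β-elemene's retention time, divided by the naphthalene signal. That fragment is common among terpenes, so a shared background could in principle make two different formulations look alike. However, capillary GC should separate the related elemene isomers, and plasma blanks would reveal endogenous interference. To compress a true ratio of 1.25 to 1.1 at your concentrations, background would have to supply about 3,000 of the 5,000 ng/mL. That is implausible in an assay working down to 200 ng/mL. Without drug, you would expect essentially no peak there, and your samples are also well below the top calibrator, so saturation is not hiding a difference.

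The other question is whether the formulations release their drug equally during extraction, since the calibrators may contain no carrier. Two volumes of acetonitrile followed by hexane should disrupt ordinary emulsions or liposomes and extract this very lipophilic hydrocarbon from either. To mislead you, a recovery difference would have to be substantial and also happen to offset a true concentration difference, which is unlikely. The same extraction does mean that you measure free, protein-bound and carrier-associated drug together.

You can conclude that, at equal doses, the two formulations give equivalent total plasma β-elemene concentrations at the end of infusion. The ratio is 1.0, and its 90% interval of 0.9–1.1 lies comfortably within the conventional 0.80–1.25 limits, so this is positive evidence of similarity. Keep the claim to that endpoint, because a single time point does not establish equal AUC, unbound exposure, tumour delivery or efficacy.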